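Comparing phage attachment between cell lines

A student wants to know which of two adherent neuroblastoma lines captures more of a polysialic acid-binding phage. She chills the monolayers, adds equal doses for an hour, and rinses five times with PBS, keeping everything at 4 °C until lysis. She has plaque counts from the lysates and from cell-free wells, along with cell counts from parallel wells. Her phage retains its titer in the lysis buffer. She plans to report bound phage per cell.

Her plan is sound. Subtract the plaque-forming units (PFU) recovered from cell-free wells from those in each lysate, divide by the number of cells, and compare the lines across independent replicates. The blank estimates how much phage clings to the plastic.

More elaborate handling is needed when warm cells have had a chance to take up phage and the investigator wants the internal portion alone. Particles remaining outside then form plaques that are mistaken for uptake. Since acid and proteases may deal with them incompletely, they are displaced with soluble polysialic acid, and the titer of unlysed cells is deducted.

Here, however, the cultures stayed at 4 °C, a temperature at which cells bind phage without internalizing it. There are no inner and outer pools to separate, and the particles on the membrane are the very ones she set out to count. Stripping would discard her signal. Ordinary cold rinses followed by lysis are appropriate, and she can report the result as infectious phage bound per cell.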